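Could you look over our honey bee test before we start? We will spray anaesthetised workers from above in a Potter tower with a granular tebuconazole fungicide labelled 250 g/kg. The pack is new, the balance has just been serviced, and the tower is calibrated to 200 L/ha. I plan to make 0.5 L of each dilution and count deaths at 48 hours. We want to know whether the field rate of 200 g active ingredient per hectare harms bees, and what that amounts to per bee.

The most valuable addition is a chemical assay of your pack. Actual content can lie roughly a quarter below the label or more than a third above it. That shifts every dose together, and neither your balance nor your tower calibration will reveal it. A weak pack would make the fungicide look safer than it is. Evidence on how often this happens is limited, so measure your own material.

1. Have three representative portions analysed by validated chromatography against a certified standard. Check recovery and agreement between portions, and repeat anything surprising.

2. Calculate product mass (g) = 1000 × R × V ÷ (D × C), where R is the target rate (g/ha), V the batch volume (L), D the deposit (L/ha) and C the measured content (g/kg). Your label implies 2.00 g, but if the pack held 200 g/kg, you would need 2.50 g.

3. Sample each stirred dilution as you load it, and have it analysed. An unexpected concentration points to settling, degradation, or an error in preparation or analysis.

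4. Promptly weigh a sprayed, pre-weighed disc before, during and after each series. A deposit of 1 µL/cm² equals 100 L/ha.

5. Multiply measured concentration (g/L) by measured deposit (L/ha). Report mortality against this delivered rate, and confirm that it reaches 200 g/ha.

6. Estimate ng/bee as 10 × delivered rate × 1.05 cm², which gives 2,100 ng at your field rate. That exposed area is an average and varies among products, so for a product-specific dose, measure residues in extra bees frozen immediately after spraying.

If analysis is delayed, freeze aliquots with spiked stability controls and correct the rates later. If it is unavailable, request a certificate of analysis for your lot, call the rates nominal and add a higher rate to cover a shortfall.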